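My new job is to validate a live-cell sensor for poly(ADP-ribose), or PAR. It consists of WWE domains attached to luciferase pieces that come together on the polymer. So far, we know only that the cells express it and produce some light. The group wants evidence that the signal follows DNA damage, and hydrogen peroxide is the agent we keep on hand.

The decision that matters most is how little peroxide to use. At 30 minutes, I should expect increasing light from about 12.5 to 50 µM and suppression beyond that. Borrowing an immunoblot dose would overshoot about tenfold, and I could see nothing despite abundant PAR.

Since those limits come from one cell type, I will check them with serial twofold dilutions covering approximately 3–200 µM. Each dose and the vehicle get eight wells. Following the half-hour exposure, the cells go into fresh medium with 150 µg/mL D-luciferin for four minutes before reading.

I also need to distinguish polymer from luciferase behavior. For that I want a companion line whose N-terminal fragment bears WWE R163A, which cannot bind PAR. I will plot the ratio of treated to vehicle means for both lines. Where only the sensor climbs, I have PAR and a usable dose. Where both sink, I have interference and should back off the peroxide. Finally, I will check that PARP inhibition reduces the response and that inhibiting PARG, which degrades PAR, increases it.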